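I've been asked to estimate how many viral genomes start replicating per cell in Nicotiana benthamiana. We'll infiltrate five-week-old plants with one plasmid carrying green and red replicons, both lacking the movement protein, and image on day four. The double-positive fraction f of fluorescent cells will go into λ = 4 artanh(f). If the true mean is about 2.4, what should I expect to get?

Most people would worry about replicons wandering into neighbouring cells, but without the movement protein these stay put.

What bothers me is that the formula returns one unknown only because another, the colour share, has been set at a half. When a calculation holds something fixed at the wrong value, whatever is free to move takes up the error. MRI chemists meet this when they fit one slope for a contrast probe's potency, which assumes that potency is constant. Some probes grow more potent when concentrated, probably by clumping, and the slope then overstates the dilute value.

My free quantity is λ. Any imbalance makes double-positive cells scarcer, and the formula can only read that as fewer founders. With a 20% green share, a true 2.4 would come back as about 1.5.

Sharing a plasmid equalises delivery but not founding. In this system green can supply only 13–32% of founders, so I should expect an underestimate, at worst by about half, and f alone can't tell me how much. I'll count green-only (G), red-only (R) and double-positive (B) cells separately on each leaf. Then λg = ln(1 + B/R) and λr = ln(1 + B/G). I'll report their sum as λ and λg/λ as the green share, bootstrapping whole plants for intervals.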